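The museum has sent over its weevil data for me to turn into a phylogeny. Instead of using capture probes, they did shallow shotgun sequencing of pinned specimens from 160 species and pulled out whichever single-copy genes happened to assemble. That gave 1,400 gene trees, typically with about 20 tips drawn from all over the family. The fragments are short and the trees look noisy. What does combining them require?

Twenty tips out of 160 means nearly 88% missing, with no clade pattern. The noise tempts me toward hybrid weighted ASTRAL, but its advantage at moderate missingness can reverse around 80%, even with noisy trees. I will give the original gene trees to Asteroid, unweighted ASTER and ASTRAL-III, then flag conflicting clades. Asteroid is usually the most accurate of these. If filtering pushes absences above 90%, ASTRAL-III may falter too, so I would add Asteroid's splits to its search. Evidence for the reversal is narrow, but I can test it by simulating our gaps.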